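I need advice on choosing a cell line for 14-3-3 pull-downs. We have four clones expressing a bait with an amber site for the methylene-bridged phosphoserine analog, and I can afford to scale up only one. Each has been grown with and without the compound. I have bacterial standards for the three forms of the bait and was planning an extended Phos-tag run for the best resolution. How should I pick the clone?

Each clone makes a mixture of baits, and Phos-tag can hold back the analog form far more than either the phosphoserine or serine form, against pKa expectations. Extending the run can smear that band and distort your ranking. Instead, end electrophoresis as soon as the analog standard stands sharply apart, even though the others coincide. Transfer everything below the stacking gel, then favor the clone with the greatest upper / (upper + lower), scoring the compound-dependent high band matching that standard. Confirm the order with your standards, because it has not been widely tested.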